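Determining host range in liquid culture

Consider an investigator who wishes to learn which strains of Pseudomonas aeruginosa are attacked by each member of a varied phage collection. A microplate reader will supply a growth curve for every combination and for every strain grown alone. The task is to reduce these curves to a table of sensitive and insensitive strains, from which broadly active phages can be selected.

Lysis can begin after an uninfected culture has finished growing. Some P. aeruginosa jumbo phages act in this way, and the conventional virulence index, which integrates only until the control reaches stationary phase, gives them very low scores. The behavior is known in related Elvirus phages on their isolation hosts in plant-based LB. Its cause is unknown, and it cannot be assumed for all jumbo phages or other conditions.

A host range screen should therefore extend well beyond the plateau. Mix 200 µL of growing culture at OD600 0.1 with 10 µL of phage at 2 × 10⁸ PFU/mL, giving about 0.1 phage per cell. Measure at 15-minute intervals for 24 hours and calculate:

R(t) = infected area from 0 to t ÷ uninfected area of the same strain from 0 to t

A strain is called sensitive when R(24 h) is less than 0.8. Speed is stated separately as the first t at which R is less than 0.8. The window and threshold are practical choices, and a gain in host range accuracy has not been established. The curves also need inspection, as regrowth can conceal a brief episode of lysis.

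Reduced turbidity is not proof of phage multiplication. Toxins, tailocins and endolysins in crude lysates might produce it, which makes purified phage preferable, and induced prophages might do so with either preparation. To cross-check, spot serial dilutions of 10⁹ PFU/mL phage on 0.5% top agar and look for isolated plaques. This also reveals some hosts missed in liquid. Jumbo plaques can be invisible at that concentration, so use 0.3% for them, allowing for slow development and overgrowth by mucoid strains. Hits without plaques remain unconfirmed hosts.

The shorter window remains appropriate when rapid lysis is the goal, or when full curves show every candidate lysing the host before the plateau. To justify it in a screen, score triplicate 24-hour curves at both endpoints. Either window serves for pairs whose calls agree. If some pairs are consistently positive only at the later endpoint, score the screen at 24 hours.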